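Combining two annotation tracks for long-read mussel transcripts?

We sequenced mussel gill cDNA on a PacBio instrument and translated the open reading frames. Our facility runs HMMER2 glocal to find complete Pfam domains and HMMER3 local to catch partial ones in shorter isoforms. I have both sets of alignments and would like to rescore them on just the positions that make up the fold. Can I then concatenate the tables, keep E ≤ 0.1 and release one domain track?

That track would present many wrong-superfamily fragments as well-supported domains. A cutoff of 0.1 is loose for both programs, and especially for HMMER3. You might expect rescoring to flatter HMMER2's mistakes most, by forgiving badly aligned loops, but HMMER3's reported mistakes come out looking stronger. Its preselection of high-scoring fragments probably contributes. Expect it to need a threshold about 100 to 1,000 times tighter, whatever instrument supplied the sequences.

Here is the procedure, in which step 4 matters most.

1. Label each model's fold-critical positions from DSSP secondary structure. Lacking a structure, blend conservation, predicted secondary structure, complexity and globularity. Weight each predictor by its best true-positive rate minus false-positive rate on solved structures. Set aside models with no fold-critical positions.
2. Take structurally classified reference proteins and list every model corresponding to each superfamily, usually several. Run them against the entire library with your facility's settings. Call hits outside that list negatives.
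3. Divide every alignment score into a fold-critical sum and a remnant sum. Turn each into an E-value using the model's calibration and your database size.
4. Keeping the programs apart, calculate FPR(t), the share of reported negatives with fold-critical E ≤ t, and read off your cutoffs. For 1%, begin looking near 1e-6 for HMMER2 and 1e-9 for HMMER3. Calibrate the ratio of fold-critical to remnant E-value likewise. Low ratios mean the core supplies the support.
5. Match your mussel hits across programs when they share a model and overlap by at least 90%, and only then filter. Score each as the two-program mean of (1 − FPR) × model coverage, entering zero for an absent hit. Fragments will rank lower.
6. Test sensitivity and error rates on superfamilies you withheld, because those starting values have narrow support. Examine strong negatives for true structural resemblance.

Publish counts with the rates, as FPR describes reported negatives and does not tell you how much of your track is wrong. Redo the calibration whenever versions, libraries, filters or reporting thresholds change.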